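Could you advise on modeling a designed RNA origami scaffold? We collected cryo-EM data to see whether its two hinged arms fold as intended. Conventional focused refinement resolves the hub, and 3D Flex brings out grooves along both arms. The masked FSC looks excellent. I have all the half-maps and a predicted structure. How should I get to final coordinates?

First recompute both FSCs from unfiltered half-maps without a mask. Sharing one deformation model can correlate background noise between halves, which your mask would cut away. Look for a high-frequency plateau or rise that the conventional curve lacks.

If you find one, use the flexible density only for the arms. Low-pass filter it to their local resolution, staying clearly coarser than where the anomaly starts, and fit restrained helices without interpreting individual bases. Refine the entire scaffold against the conventional map with reference restraints. Otherwise, the improved map is usable to its local resolution.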